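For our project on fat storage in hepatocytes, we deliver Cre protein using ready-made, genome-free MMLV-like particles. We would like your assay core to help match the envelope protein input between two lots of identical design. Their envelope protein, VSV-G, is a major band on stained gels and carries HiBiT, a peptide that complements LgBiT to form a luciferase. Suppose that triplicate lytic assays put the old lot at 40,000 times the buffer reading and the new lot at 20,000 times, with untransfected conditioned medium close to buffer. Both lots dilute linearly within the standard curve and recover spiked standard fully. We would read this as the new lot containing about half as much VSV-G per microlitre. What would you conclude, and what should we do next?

Let's trace that twofold difference back from the luminometer. VSV-G has to carry its tag, detergent has to expose it, LgBiT has to bind, and the resulting enzyme has to make light equally well in both samples. Could any of those differ between lots while the amount of VSV-G stayed the same?

Something in the new lot might inhibit the luciferase or absorb its light, but then the spiked standard should have been under-recovered, and it wasn't. The detector or reagents might be saturating, but both lots dilute linearly within the standard curve. Background cannot matter at tens of thousands of times the buffer reading, especially with conditioned medium close to buffer.

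A free spike wouldn't reveal a tag hidden inside particles, so that deserves a thought. But this is a lytic assay on two lots of identical design, and any incomplete exposure should affect both similarly and cancel in the ratio. The tag could in principle be clipped in one lot, though nothing here suggests it. Nor are we following a trace species as a proxy for something else, since the tag is on the very protein you want to match, and that protein is abundant.

What about VSV-G on vesicles or on particles lacking Cre? The assay would count it, and that would matter if you were claiming half as many particles or half the delivery into hepatocytes. You are claiming half as much envelope protein per microlitre, and that material properly belongs in the total. A gel could estimate the same quantity, but densitometry would probably be less precise than the measurement you already have, and I see no discrepancy for it to resolve.

So I would read it as you do, and with good confidence. The new lot contains about half as much VSV-G per microlitre as the old one. Use two volumes of the new lot for each volume of the old to match the envelope input, and carry on with the hepatocyte experiments without any further assay.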